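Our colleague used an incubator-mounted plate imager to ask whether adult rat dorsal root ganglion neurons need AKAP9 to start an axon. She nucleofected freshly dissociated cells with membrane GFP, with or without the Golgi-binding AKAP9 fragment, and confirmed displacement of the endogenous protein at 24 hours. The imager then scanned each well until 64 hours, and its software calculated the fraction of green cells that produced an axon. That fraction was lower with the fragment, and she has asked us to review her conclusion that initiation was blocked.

The conclusion needs a repeat with CRISPR knockout. The fragment reduces viability too much for a recording this long, whichever instrument takes the pictures. The software counts a dying neuron as a failure to initiate. Removing those cells afterwards is not enough, because the survivors may be weak expressers. Her 24-hour stain shows displacement but says nothing about later health.

Knockout delivered before plating acts quickly enough in these neurons, even though existing protein must turn over. She should proceed as follows.

1. Nucleofect about one million fresh cells per reaction, roughly one rat's yield, with membrane GFP and a BFP-marked Cas9 construct targeting AKAP9. Use 0.5–1 µg per plasmid and no more than 2 µg altogether. Change the medium after two hours.
2. Prepare non-targeting guide wells and, preferably, wells with an independent AKAP9 guide. Green neighbours without BFP give a further comparison.
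3. Fix a spare plate at 48 hours and stain for AKAP9 and GM130. Evidence for depletion is limited, so each guide needs checking, and loss by 24 hours cannot be assumed. Confirm loss of γ-tubulin recruitment by GM130/γ-tubulin proximity ligation against controls of the same age, since recruitment is transient.
4. Scan every 10–20 minutes from 24 to 64 hours, with exposures of about 20–50 ms.
5. Score the first sustained axon blind. For each rat, divide initiating neurons by viable neurons that began without an axon. List deaths and pre-existing axons separately, and verify that survival matches controls.

She should expect most controls to initiate and few knockout neurons to do so. Because knockout affects the whole cell, the fragment remains useful for implicating the Golgi pool, through staining at 24 hours or brief EB3 movies near 36 hours. Its toxicity is not precisely timed, so she should check that window by counting live cells in her own wells.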